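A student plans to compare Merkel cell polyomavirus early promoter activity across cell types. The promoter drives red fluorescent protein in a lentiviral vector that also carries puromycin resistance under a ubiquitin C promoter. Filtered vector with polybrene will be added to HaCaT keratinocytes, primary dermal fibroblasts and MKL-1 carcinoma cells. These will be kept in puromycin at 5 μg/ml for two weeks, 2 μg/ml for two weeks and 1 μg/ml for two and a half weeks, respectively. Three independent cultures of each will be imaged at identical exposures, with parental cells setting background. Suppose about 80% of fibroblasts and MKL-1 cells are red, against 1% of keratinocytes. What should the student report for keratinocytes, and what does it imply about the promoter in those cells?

If the dark keratinocytes were misleading you, the first place to look would be delivery, since parental cells set background but cannot show that the vector arrived. Here the selection answers that. HaCaT cells are ordinarily killed by roughly 1–2 μg/ml puromycin within days, so two weeks at 5 μg/ml should leave essentially only transduced cells. For failed delivery to explain 1% against 80%, nearly the whole surviving culture would have to be untransduced. Poor transduction would instead leave few survivors, and those would still carry the vector. Their survival also shows that the ubiquitin C promoter works at those integration sites, which argues against silencing of the whole provirus.

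Selection cannot show that the reporter is intact or bright enough to see. However, the same construct works in two other cell types, and there is no good reason for nearly every integrant in three independent HaCaT cultures to lose it. Differences in copy number, cell shape and dilution of the protein by division could shift brightness, but are unlikely to produce such a stark contrast. The harsher HaCaT selection should, if anything, favour more copies or more permissive integration sites, which works against the observed difference.

The student should report that about 1% of puromycin-selected HaCaT cells were red above parental background, against about 80% of fibroblasts and MKL-1 cells. The straightforward reading holds: the early promoter is silent or very weak in most of these keratinocytes, despite successful delivery, so its activity depends strongly on cell type. The rare red cells may reflect integration near host enhancers. The claim should be worded for an integrated reporter in HaCaT cells, an immortalised line, and it leaves open whether they lack an activator or actively repress the promoter.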